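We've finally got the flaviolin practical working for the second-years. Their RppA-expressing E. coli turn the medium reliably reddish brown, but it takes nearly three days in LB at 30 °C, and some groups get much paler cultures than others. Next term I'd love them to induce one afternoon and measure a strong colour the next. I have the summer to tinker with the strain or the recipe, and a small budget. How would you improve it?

My best bet is to give students a dense, uniform culture and much more air. RppA makes tetrahydroxynaphthalene from malonyl-CoA, and that needs oxygen to become flaviolin, so aeration could explain both the slow colour and the pale flasks. I'd work in this order.

1. Standardise the start. Grow one batch from a tested glycerol stock, with 0.5% glucose in the starter to suppress early expression if the promoter is lac-controlled. Dilute into production medium and dispense it at an OD600 of about 0.8 to 1.
2. Use 20 to 25 mL in a 250 mL flask, ideally baffled, with a breathable closure at 220 to 250 rpm.
3. Compare LB with Terrific Broth containing glycerol, which supports far more cells. Try each at 25 and 30 °C with 0.05, 0.2 and 0.5 mM IPTG, assuming that's your inducer, and score at 22 hours.
4. If colour is still weak, check soluble RppA on a gel. Little protein calls for a stronger promoter or codon-optimised gene, such as a kanamycin pET construct in BL21(DE3). Insoluble protein calls for cooler, gentler induction.
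5. With plenty of soluble enzyme, malonyl-CoA is the likely limit. Try modest coexpression of the Corynebacterium glutamicum acetyl-CoA carboxylase. Alternatively, add Rhizobium trifolii matC and matB, which let cells import malonate and convert it to malonyl-CoA, and feed 20 mM neutralised sodium malonate. The overnight gain may be modest, so compare with an unfed flask at 22 hours. Cerulenin also raises malonyl-CoA, but is expensive for a class and can inhibit polyketide synthases too.

To diagnose a pale culture, check its density and shake some cleared supernatant in air for an hour or two. Darkening points to oxygen limitation. If it grew well but stays pale, plate with and without antibiotic to check for plasmid loss, especially with ampicillin.

Have students read cleared supernatants at about 520 nm against an empty-vector supernatant, all diluted in the same buffer because the colour depends on pH. Rehearse the winning recipe with six flasks on the real timetable. If it remains too slow, let students induce their own cultures and also measure a set you started two days earlier.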